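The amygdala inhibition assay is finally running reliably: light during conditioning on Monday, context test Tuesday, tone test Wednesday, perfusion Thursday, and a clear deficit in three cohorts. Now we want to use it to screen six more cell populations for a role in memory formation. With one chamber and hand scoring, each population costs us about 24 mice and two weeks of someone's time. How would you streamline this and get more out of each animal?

I'd automate scoring first, then share controls across populations, keeping the conditioning protocol that already works.

- Validate ezTrack, which is free, against about 20 of your hand-scored videos, cropping out the cable. Afterward, check 10% blind.
- Run two or three populations per block, with about 12 opsin mice each and 12 to 16 concurrent controls spread across the lines. Two blocks of three take roughly 100 mice instead of 144. Pool controls only where background, target and light delivery match.
- Choose one primary readout and size groups from your three cohorts, allowing for smaller effects. Confirm hits in a fresh cohort with their own littermate controls.
- Add a second chamber and light path if you can, since box time becomes the next bottleneck. Otherwise, stagger cohorts between mornings and afternoons, balancing groups in each.

To get more from each mouse, delay perfusion a few days. Recall can come to require the inhibition, mimicking failed formation. This varies by cell type and may not hold in amygdala, so check with 2 min light off, 3 on, 2 off in the training and a novel context, counterbalanced. Reversible freezing in either suggests a memory formed, if absent in controls and opsin mice shocked without light (add these when confirming hits).

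Next, retrain without light and retest to show that impaired animals can still learn and freeze, then run an open field and real-time place preference with light to catch motor or aversive effects. Your conditioning videos already provide shock reactivity and acquisition curves.

Check expression and fiber placement in two or three mice per line before committing a cohort, because a negative screen means little if the targeting failed.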